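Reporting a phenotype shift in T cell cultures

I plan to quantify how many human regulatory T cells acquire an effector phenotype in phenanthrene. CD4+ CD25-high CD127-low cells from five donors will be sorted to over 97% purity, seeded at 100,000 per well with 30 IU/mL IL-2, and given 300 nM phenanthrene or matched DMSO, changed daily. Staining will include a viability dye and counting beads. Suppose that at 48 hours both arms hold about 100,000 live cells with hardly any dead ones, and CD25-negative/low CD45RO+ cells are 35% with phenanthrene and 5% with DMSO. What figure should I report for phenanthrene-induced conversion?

Report about 30 percentage points of phenanthrene-induced conversion to the CD25-negative/low CD45RO+ phenotype at 48 hours, from 35% with phenanthrene minus 5% with DMSO. That corresponds to roughly 30,000 additional cells with this phenotype per 100,000 seeded.

The subtraction removes the background from sorting impurities and from drift in culture, which both arms share. Before calling the remainder conversion, it is worth asking whether phenanthrene could have expanded the few effector cells that came through the sort. At over 97% purity, there were at most about 3,000 per well. Reaching 35,000 would take a nearly twelvefold expansion, or about three and a half doublings in 48 hours. Resting human T cells generally need more than a day to begin dividing even after strong stimulation, and these have only modest IL-2 and no T cell receptor stimulus.

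The bead counts point the same way. Adding some 30,000 cells by division would raise the total to about 130,000 unless a similar number of regulatory cells died. Your total is unchanged and there are hardly any dead cells, so neither outgrowth nor selective survival can reasonably explain the shift. The sorted regulatory cells have changed their phenotype.

Calculate the treated minus DMSO difference within each of the five donors, and report the mean with its 95% confidence interval, alongside the raw percentages and live counts.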